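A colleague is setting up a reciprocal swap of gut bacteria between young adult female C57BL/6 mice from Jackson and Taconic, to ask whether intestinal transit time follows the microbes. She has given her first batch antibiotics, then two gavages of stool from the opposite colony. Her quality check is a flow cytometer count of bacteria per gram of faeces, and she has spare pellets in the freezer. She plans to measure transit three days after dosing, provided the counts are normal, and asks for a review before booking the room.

Co-house each Jackson recipient with a Taconic donor, pilot both directions separately, and confirm transfer by sequencing. In Jackson recipients, co-housing gives a donor-like community in about a day. Faecal or caecal gavage takes about a week, so her present schedule would test an incomplete community. The cytometer cannot reveal this, because bacterial load can rebound within days without any transfer.

For the next batch, she should proceed as follows.

1. Collect baseline faeces from both colonies. Maintain untreated controls from each and an antibiotics-only group.
2. Give recipients ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, then plain water for one.
3. House each continuously with one untreated, age-matched female donor in a fresh cage with autoclaved bedding, food and water.
4. Sample for 16S sequencing on days one and three, then weekly, since resemblance may fade.
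5. Using untreated mice, score each variant as log2(donor/recipient abundance) + log2(donor/recipient prevalence). With adjusted differential-abundance P below 0.05, scores above 4 identify donor markers and scores below −4 identify native ones.
6. Look for nearly as many donor markers as donors carry, and few native ones. Compare unweighted UniFrac distances to both control colonies, remembering that a nonsignificant difference does not prove equivalence.
7. Measure transit from day three in verified Jackson recipients. Handle donors alike across groups, noting that stability after separation before two weeks is unknown.

The Taconic recipients need particular care. Gavage can succeed one way yet fail the other despite antibiotics, with native bacteria simply returning. She could then wrongly conclude that transit is independent of the microbes. Co-housing is not known to prevent such failure, so each pilot should follow both marker sets for four weeks. Her already gavaged mice should wait at least a week and pass the same composition checks.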